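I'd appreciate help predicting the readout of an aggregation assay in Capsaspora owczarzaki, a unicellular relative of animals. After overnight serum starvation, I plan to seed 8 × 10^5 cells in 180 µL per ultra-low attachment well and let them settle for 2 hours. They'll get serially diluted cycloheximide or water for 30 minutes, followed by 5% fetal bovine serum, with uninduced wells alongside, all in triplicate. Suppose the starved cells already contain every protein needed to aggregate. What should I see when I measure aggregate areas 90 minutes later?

Cycloheximide sensitivity varies among eukaryotes, so one might wonder whether it enters Capsaspora and stops its ribosomes. That would matter if you were using unchanged aggregation to prove that new proteins are unnecessary. Here, though, you have assumed that the cells already hold everything they need. They will aggregate whether translation is blocked completely, partly or not at all, so the drug's effectiveness cannot change the prediction. Two hours of total exposure is also short compared with the lifetime of most proteins, so the existing supply should last.

At 90 minutes, you should see clear aggregates in all the serum-induced wells, with areas in the cycloheximide wells similar to those in the water controls. Plotted against dose, mean aggregate area should form an essentially flat line, with ordinary scatter among the triplicates. The uninduced wells should contain mostly single cells and small, loose clumps, giving a much lower baseline. The large difference will be between wells with and without serum, at every cycloheximide dose.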